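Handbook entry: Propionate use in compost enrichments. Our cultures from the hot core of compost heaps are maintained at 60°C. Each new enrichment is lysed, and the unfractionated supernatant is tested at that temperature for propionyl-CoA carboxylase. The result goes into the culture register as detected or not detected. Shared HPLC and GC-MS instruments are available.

1. Make free methylmalonate your target. Hot lysate can hydrolyze methylmalonyl-CoA before it accumulates or is metabolized, making HPLC falsely negative.
2. Incubate with propionyl-CoA, MgATP and NaH¹³CO₃ for 0, 5 and 10 minutes, so that new product carries label.
3. Stop and dry under nitrogen. Avoid hot acid, which destroys malonates.
4. Silylate with MTBSTFA for GC-MS. Run standards, because succinate has the same mass.
5. Subtract about 24% of m/z 289 from m/z 290 to remove natural isotopes. Record activity when the remainder rises and requires ATP and propionyl-CoA.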